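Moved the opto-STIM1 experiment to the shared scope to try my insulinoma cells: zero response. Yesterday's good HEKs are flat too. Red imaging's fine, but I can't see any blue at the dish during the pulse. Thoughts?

The blue light probably isn't reaching the dish, since your good HEKs failed too. Hold white paper above the objective and turn on the GFP channel manually.

If you see blue, check that the pulse protocol selects the right source, shutter and cube. A red cube left in place will block blue, so switch cubes for the pulse or use a dual-band GFP/RFP set. If there's no blue manually, check that the 470 or 488 nm source is enabled and above zero power, then ask the scope manager.

Retest the HEKs first, starting with one-second pulses every ten seconds. An external blue LED will do as a fallback. If they stay flat with visible blue, check the calcium readout with ionomycin. Once it works, save your own configuration.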